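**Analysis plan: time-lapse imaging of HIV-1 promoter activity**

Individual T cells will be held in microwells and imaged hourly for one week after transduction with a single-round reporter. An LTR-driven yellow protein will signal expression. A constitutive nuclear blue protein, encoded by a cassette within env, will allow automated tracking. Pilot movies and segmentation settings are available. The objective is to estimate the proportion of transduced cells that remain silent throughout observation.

The primary estimate will instead use a reporter carrying the blue cassette downstream of the second tat/rev coding exons, at the expense of Nef. The pilot's intronic position can deplete Tat and Rev, producing artificial silence under a microscope just as in a cytometer.

We will divide the number of blue cells that never turn yellow by all fully tracked blue cells. Because this fraction declines with dose, designs will be compared at equal percentages of blue cells. Evidence on placement is inconsistent, so we will check both designs' tat/rev RNA against their parent.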